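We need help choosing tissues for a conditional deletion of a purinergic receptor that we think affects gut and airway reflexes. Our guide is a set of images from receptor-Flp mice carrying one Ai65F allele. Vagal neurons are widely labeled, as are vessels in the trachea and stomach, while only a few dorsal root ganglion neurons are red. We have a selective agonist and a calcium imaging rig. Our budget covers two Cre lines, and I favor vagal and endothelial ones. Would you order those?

I would hold the order, because you could be paying to target vessels that lack the receptor while overlooking spinal afferents that have it. The reporter can turn on in airway and gut vessels with no Flp present, and that is the likeliest source of your vascular signal.

First, and most important, examine trachea, stomach and both kinds of ganglia in driver-free mice with one Ai65F allele. Use your original staining and camera settings. Do not substitute lung, which may be clean when these organs are not.

Second, ask separately for neurons, fibers and vessels whether the label disappears without Flp.

Third, remove anything that persists from your case for a Cre line. Vessels could earn their place back through in situ hybridization for the receptor. Conversely, if control vessels are dark, follow up yours as driver-dependent. The background has been described only qualitatively and remains unexplained, so trust your matched animals.

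Fourth, do not rescue the vascular idea by appealing to embryonic expression unless the label needs Flp. An absence of adult mRNA cannot tell history from leak.

Fifth, apply your agonist to red and nonred neurons from each ganglion, and use single-cell transcripts for tissues where responses are impractical. Red responders divided by all red cells gives predictive value. Red responders divided by all responders gives sensitivity. Even when most red cells respond, the cross may miss the large majority of spinal responders while serving well in vagal ganglia.

Sixth, if spinal labeling remains sparse, repeat the imaging in intact ganglia in case culture altered the responses, and cross the driver to a different reporter. Equally thin labeling would implicate the driver, perhaps through insufficient Flp. Two driver copies might improve matters, though that is unproven.

Then buy lines for the populations in which transcripts or responses confirm the receptor.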